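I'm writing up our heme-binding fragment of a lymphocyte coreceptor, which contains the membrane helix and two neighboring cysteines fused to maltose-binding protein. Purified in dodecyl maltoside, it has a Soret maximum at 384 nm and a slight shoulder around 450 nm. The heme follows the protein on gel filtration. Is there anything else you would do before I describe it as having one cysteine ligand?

Yes, purify it in Triton X-100 too. Detergent can displace a ligand without releasing heme, so your shoulder might mark a disrupted two-thiolate site. Split one membrane batch, repeating your current preparation alongside one using fresh Triton at 1% for extraction and 0.1% afterward. Scan against matched blanks. If Triton gives peaks near 370 and 450 nm, suspect two thiolates, test your cysteine mutants in Triton, and report both conditions. Precedent is slim and Triton won't suit every protein, so let the comparison decide.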